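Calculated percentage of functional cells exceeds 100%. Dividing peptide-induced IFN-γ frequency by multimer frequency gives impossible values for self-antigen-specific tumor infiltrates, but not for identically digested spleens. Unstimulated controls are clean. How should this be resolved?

The multimer is most likely undercounting, so it can't serve as your total. Self-reactive T cells tend to have low-affinity TCRs, and antigen exposure in the tumor can lower surface TCR and CD8, so cells can respond to hours of abundant peptide yet fail to stain. The normal spleens argue against digestion damage, and the clean controls against spontaneous cytokine production.

First confirm that both frequencies use the same parent gate, including CD3-low and CD8-low cells, and that multimer was measured on an unstimulated aliquot, since peptide drives TCR internalization. Compare absolute counts too, because death of other CD8s during culture can inflate the IFN-γ percentage.

Then restain with 50 nM dasatinib pretreatment for 30 minutes at 37°C, keeping it out of the functional assay. Use a bright PE or APC multimer, ideally a dextramer, before adding anti-CD8, and stabilize it with an anti-fluorochrome antibody. Include an irrelevant multimer. A rise in tumor staining with little change in spleen supports this explanation, as does lower CD3 or TCRβ on the infiltrates. If a gap remains and you stimulate with a long peptide or pool, switch to the exact minimal epitope.

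Don't cap the values at 100%. Report the two frequencies separately, as percentages of CD8s and cells per gram, because both assays can miss cells and their ratio isn't a functional fraction.

The infiltrates may still be impaired, since weak producers count as positive. Compare IFN-γ intensity, TNF-α and CD107a among IFN-γ-positive cells in tumor and spleen. Also run tenfold peptide dilutions, normalized to each sample's plateau, where weaker tumor responses at intermediate doses indicate lower avidity. You can sort multimer-positive cells without dasatinib, rest and restimulate them, but this covers only the detectable subset.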